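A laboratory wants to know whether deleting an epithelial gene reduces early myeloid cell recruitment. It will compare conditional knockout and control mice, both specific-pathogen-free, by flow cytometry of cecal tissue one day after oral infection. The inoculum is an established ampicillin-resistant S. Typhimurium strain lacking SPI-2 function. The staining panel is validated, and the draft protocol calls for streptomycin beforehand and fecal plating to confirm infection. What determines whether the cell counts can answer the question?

Begin with what the cytometer counts. As a simple model, control tissue contains B + R myeloid cells, where B is the resting population and R is the number recruited. If the deletion removes a fraction f of recruitment, knockout tissue contains B + (1 − f)R.

Subtracting gives a difference of fR. When R is near zero, even an essential gene appears irrelevant. The design must therefore produce inflamed controls by day one.

Plating cannot establish that, because it counts bacteria in the gut contents, whereas recruitment reflects the tissue's response. Although SPI-1 drives early colitis, streptomycin-treated mice can carry a dense SPI-2-deficient population with almost no inflammation at this time.

The missing variable is the surviving microbiota. Streptomycin and ampicillin deplete it to a similar degree but spare different members. Early inflammation is more dependable after ampicillin, with fecal lipocalin-2 potentially around a hundredfold higher. The trigger is unknown, and that ratio should not be assumed for cell counts.

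It follows that the antibiotic is the first thing to change. Confirm the strain's existing resistance so that residual drug will not suppress it. Gavage each animal once with 20 mg ampicillin sodium salt in 50 µL sterile water, wait 24 hours, and deliver 5 × 10^7 CFU orally.

The subtraction also assumed that both genotypes would otherwise share the same R. Separately bred colonies may not, since their microbiota differ. Use littermates and pretreat them identically.

Finally, test that assumption of inflamed controls locally, as the supporting evidence is limited. In a pilot, lipocalin-2 should be low just before infection and well beyond 200 ng/g a day later, with roughly 10^9 CFU/g feces and colitis on histology. Once controls meet those conditions, a shortage of recruited cells in the knockouts becomes interpretable.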